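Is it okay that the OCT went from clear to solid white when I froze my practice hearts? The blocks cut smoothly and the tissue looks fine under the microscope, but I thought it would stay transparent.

Yes, that's completely normal. OCT turns white as it freezes because tiny ice crystals scatter the light. Smooth cutting and good tissue under the microscope are what matter, so carry on as you are.

Since you can't see the heart once the block is frozen, mark its orientation on the mould beforehand.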